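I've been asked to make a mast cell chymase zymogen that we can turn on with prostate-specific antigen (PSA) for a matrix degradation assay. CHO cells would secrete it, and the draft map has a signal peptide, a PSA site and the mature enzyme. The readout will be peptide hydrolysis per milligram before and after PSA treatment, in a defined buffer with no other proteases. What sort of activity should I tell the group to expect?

First I should add trypsinogen's acidic propeptide just upstream of the PSA site, and make the draft version in parallel. Both must expose chymase's N-terminal isoleucine when cut.

My reason is that a usable site can look poor without that segment. In HEK293T cells, with one PSA site, keeping it gives trypsin roughly fourfold more activity per milligram, and granzyme B seems to gain too. It might aid folding or simply provide spacing. Chymase belongs to the same family, but I am changing both enzyme and host, so I can't promise any gain.

I'll use matching C-terminal tags and compare secretion on a blot. Starting with 10 μg/mL PSA at 37°C, I'll monitor cleavage and Vmax of equal amounts through 24 hours, alongside untreated and PSA-only controls. Should neither respond, a free peptide will tell me whether our PSA cuts the site at all.

The addition also brings an enterokinase site, which is acceptable in our defined buffer. I'll order both constructs and give the group an activity figure only after comparing them.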